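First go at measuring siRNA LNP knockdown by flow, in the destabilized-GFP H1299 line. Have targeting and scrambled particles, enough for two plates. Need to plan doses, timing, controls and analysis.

I'd use the first plate for a dose response at 24 hours and save the second for an independent repeat. Destabilized GFP turns over in a few hours, so knockdown should be clear by then.

Seed 8,000 to 10,000 cells per well in 96-well plates the day before, filling the edges with PBS. Dose both particles in 100 µL of complete medium, since serum supplies ApoE for uptake. Eight threefold steps down from 100 nM encapsulated siRNA, in triplicate, take 48 wells. Use the remaining 12 for untreated cells, parental H1299 for background, 10 nM GFP siRNA with RNAiMAX as a positive control, and heat-killed cells for the viability gate.

Trypsinize, resuspend in cold PBS with 2% FBS, 2 mM EDTA and DAPI, and aim for 5,000 to 10,000 live singlets. Run them promptly and unfixed, with untreated cells high on scale. If either particle produces a second population with lower forward scatter, gate it out even if DAPI-negative and report its frequency, since these may be damaged cells whose low GFP could pass for knockdown.

Use median GFP, because percent positive misses partial knockdown. Subtract the parental median, normalize to untreated, and fit a four-parameter curve for IC50 and maximal knockdown. Plot scrambled alongside it and exclude doses where that falls by more than about 20%, as this reporter also drops when translation is stressed.

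If the curve lacks a plateau, shift the doses on plate two. If knockdown is weak while RNAiMAX works, try 48 hours with 1 µg/mL ApoE.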